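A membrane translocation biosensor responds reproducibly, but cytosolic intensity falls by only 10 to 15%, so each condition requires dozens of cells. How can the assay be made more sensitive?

The biggest gain usually comes from measuring arrival at the membrane, ideally by TIRF if it's the plasma membrane. A 10% cytosolic loss can mean a large fractional increase there when resting binding is low. I'd work in this order:

1. Co-express a membrane marker in another color and measure the sensor-to-marker ratio, which corrects for movement and shape changes. Without TIRF, use the marker as a confocal mask and calculate the membrane-to-cytosol ratio.

2. Lower expression, because excess sensor stays cytosolic once its target is saturated. Plot response against brightness in your existing data. If dim cells respond better, use a weaker promoter or three- to tenfold less sensor DNA.

3. If dim cells respond just as weakly, affinity may be limiting, so try two or three binding domains in tandem. With some domains, such as WASp CRIB, direct repeats put the sensor on the membrane before stimulation, even at low expression. If yours does that, try one domain on each side of the fluorescent protein, or a single domain on dimericTomato. Check that each design improves the response without raising resting binding or inhibiting signaling.

4. Widen the biological range. Serum-starve for two to four hours if basal activity is high, and apply a maximal stimulus to find the ceiling.

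5. Reduce noise by subtracting background, excluding the nucleus, locking focus, and normalizing each cell to about ten baseline frames.

If the target is simply scarce, cytosolic depletion will stay small. In that case, imaging multiple fields at 20x with automated segmentation makes dozens of cells a single experiment.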